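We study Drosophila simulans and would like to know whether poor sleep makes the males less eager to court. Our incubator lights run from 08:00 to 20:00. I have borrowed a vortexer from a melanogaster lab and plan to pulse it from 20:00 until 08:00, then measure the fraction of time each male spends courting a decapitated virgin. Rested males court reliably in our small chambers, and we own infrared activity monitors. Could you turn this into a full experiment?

Your vortexer stops at dawn after only twelve hours. In melanogaster, that schedule leaves courtship close to normal, although twelve hours ending four hours into the day reduces it and sixteen hours suppresses it strongly. A negative result from your plan would therefore say little about simulans. The pattern has a narrow evidence base and may differ in your species, so treat the first run as a pilot.

1. Record undisturbed baseline sleep, counting at least five minutes of inactivity as sleep.

2. Cross two durations with two finishing times, pulsing for 15 seconds in every minute. For twelve hours, use 20:00-08:00 and midnight to noon. For sixteen hours, use 16:00-08:00 and 20:00 to noon. Begin with roughly 24 males per condition.

3. Film for ten minutes at 08:30 or 12:30, as appropriate, and compare each condition with unshaken males filmed at that hour. Moving the window also moves the test, so you cannot assign a timing effect to either alone.

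4. Test whether agitation itself explains any decline. Total agitation equals the window multiplied by the fraction of time the motor runs, which is four hours for 20:00 to noon. Deliver the same amount from 04:00 to noon at 30 seconds per minute. If these males court far more than the sixteen-hour males, lengthy sleep loss is the likelier cause. Keep the shared finish, since flies shaken a day earlier would have had a night to recover.

5. Leave parallel males in the monitors after each treatment. Measure both sleep lost and rebound relative to the corresponding baseline hours, because flies can lose sleep without building much need for it.

6. Measure walking in the chambers. Some slowing is expected, but immobile males tell you little about willingness to court.

Adopt a schedule that produces rebound while leaving males mobile, and report the courtship outcome as applying to those hours.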